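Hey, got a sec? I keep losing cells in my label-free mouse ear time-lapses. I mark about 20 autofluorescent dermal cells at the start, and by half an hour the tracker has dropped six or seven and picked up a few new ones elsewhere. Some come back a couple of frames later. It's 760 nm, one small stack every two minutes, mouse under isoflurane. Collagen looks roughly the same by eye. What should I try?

My best bet is that cells are drifting out of your small stack in z. Collagen can look similar across several microns, while a cell disappears. Inspect the frames where tracks end, which should separate these causes:

- If losses cluster at the top or bottom and newcomers appear opposite, it's drift. Add 15 to 20 µm at each end, use 2 to 3 µm steps, and register in 3D on the collagen before tracking. Let the warmed mouse and objective settle for 20 minutes, and secure the ear so breathing doesn't tug it.
- If you can still see the cell, it's flickering around the detection threshold, which would also explain the returns. Smooth lightly, lower the threshold, and allow gap closing over two or three frames within about a cell diameter.
- If all the cells fade steadily, it's bleaching, so reduce power or averaging. That wouldn't explain cells coming back, though.

Real migration is less likely, as resident macrophages and mast cells barely move in half an hour.

Next run, take a tall reference stack before and after to see where the missing cells went. If the tracker still struggles, 20 cells over 16 frames is quick to correct by hand in TrackMate.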